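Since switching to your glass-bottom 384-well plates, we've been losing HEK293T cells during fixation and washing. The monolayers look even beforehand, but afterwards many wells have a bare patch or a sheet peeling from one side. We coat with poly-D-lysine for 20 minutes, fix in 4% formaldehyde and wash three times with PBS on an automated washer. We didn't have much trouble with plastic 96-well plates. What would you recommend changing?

Most likely the washer is stripping off weakly attached cells. HEK293T cells grip glass less well than plastic, and the jets hit harder in small wells. I'd make these changes, in order:

1. Soften the washes. Use the slowest dispense, aimed at the wall, and raise the aspiration pins to leave 15 to 20 µL. Recheck the heights, since glass plates often have a different well depth.
2. Fix before removing any medium. Add an equal volume of 8% formaldehyde, leave for 15 to 20 minutes at room temperature, then wash.
3. Strengthen the coating. Use 0.1 mg/mL poly-D-lysine for at least an hour, rinse three times with sterile water and let it dry.
4. Aim for 60 to 80% confluence at fixation, because full monolayers peel as sheets.

To find the damaging step, inspect a spare plate after fixation and after each wash, with a few columns washed gently by hand. Bare patches in the same position in each well point to the pins or jets, while losses with hand washing too suggest coating or density. Spin the plate briefly after adding the coating, as trapped bubbles leave uncoated glass.

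If cells still lift, add fibronectin at about 10 µg/mL over the poly-D-lysine, or try tissue-culture-treated optical polymer plates, which suit most imaging at 20x to 40x.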